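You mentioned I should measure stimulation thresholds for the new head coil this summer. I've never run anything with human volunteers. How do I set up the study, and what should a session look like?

Start with ethics approval, because it can take a couple of months and deliberately stimulating people with prototype hardware is rarely covered by a routine scanning protocol. Ask your MR safety lead for a previous application and an experienced colleague to supervise your first sessions. The coil also needs electrical, thermal and acoustic sign-off, a field calibration, and hard output limits that respect the cardiac limit in IEC 60601-2-33.

I'd recruit 20 to 30 healthy adults of varied sex and size, mostly from outside the lab. Cover the ages you'll scan, including young adults, who tend to have lower thresholds. Exclude people with implants, pregnancy, epilepsy, or heart or nerve conditions. Test each axis with bipolar trapezoid trains at four or five ramp times, roughly 100 to 800 microseconds, keeping the pulse count and flat top fixed. Add the axis combinations your fastest sequences will use.

If the coil is asymmetric, give the face-stimulating axis, typically left-right, priority for scanner time. Its threshold can rise steeply as the head moves footward, so bench tests and simulations can overestimate it even when the other axes agree. Repeat it 2 and 4 cm footward to check your coil's sensitivity.

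Allow about 90 minutes per session, with two staff present:

- Take consent, screen for MR safety, and record age, sex, height, weight and head size. Explain that they may feel tapping or tingling and can stop at any time.
- Fit hearing protection and give them a squeeze ball. Position them in the actual RF coil at the deepest insertion used for imaging, hands apart. Measure brow-to-isocentre distance on a localiser, since even a centimetre can matter.
- Do a practice run so they can distinguish stimulation from vibration.
- Take the conditions in random order. Start low and rise in steps of about 10%, a few seconds apart, until they feel something, then back off and refine in steps of 2 to 3%. Include occasional weak bursts to catch guessing.
- Log every amplitude, response and body location. Stop for pain, distress or any chest symptoms.
- Repeat the first condition to check drift, and confirm they feel normal before leaving.

Record anyone who feels nothing at maximum output as above that limit, because dropping them biases thresholds downward. Pilot on two or three people first, and if sessions drag, split the axes across two visits.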